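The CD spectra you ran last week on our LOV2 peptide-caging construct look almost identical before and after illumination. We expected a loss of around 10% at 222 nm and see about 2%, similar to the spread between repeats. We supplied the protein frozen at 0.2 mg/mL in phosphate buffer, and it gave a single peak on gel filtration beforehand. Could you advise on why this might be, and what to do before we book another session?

The likeliest explanation is that the protein returned to the dark state before the scan reached 222 nm. If yours is based on oat LOV2, the lit state lasts roughly a minute at room temperature, and less in some variants. Weak illumination, or activation of the dark sample by the measuring beam, would also shrink the difference.

Before rebooking, record an absorbance spectrum of a thawed aliquot, ideally concentrated to about 1 mg/mL. Look for the structured flavin band near 447 nm, because protein lacking flavin can still give a single gel filtration peak. If it is weak, incubate with excess FMN and desalt, or prepare fresh protein. Then illuminate with blue light for 30 seconds and follow recovery at 447 nm. This shows how much converts and how long it lasts.

If it cycles normally, ask for a time course at 222 nm with illumination inside the instrument. Your concentration suits a 1 mm cell. Use a response time of about one second and average five to ten cycles, allowing full recovery between them. Cooling to 10 °C slows recovery.

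Bring the parent LOV2 as a positive control. If it responds and your construct doesn't, the peptide may have left the Jα helix already undocked or locked in place. A light versus dark binding assay would then tell you whether caging works.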